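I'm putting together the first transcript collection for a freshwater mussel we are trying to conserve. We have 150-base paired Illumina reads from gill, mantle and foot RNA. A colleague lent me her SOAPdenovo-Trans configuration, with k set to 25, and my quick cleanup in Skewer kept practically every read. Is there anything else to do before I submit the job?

Yes, redo the cleanup. Minimal trimming works well for Trinity or Trans-ABySS, but your configuration may find only half as many BUSCO genes as it could. Put the raw files through Rcorrector, then Trimmomatic with adapter removal, SLIDINGWINDOW:4:15 and MINLEN:30, even if one read in four is dropped. This advice rests on limited plant data with shorter reads, so assemble your Skewer output too and compare BUSCO scores. Also give the stringently filtered reads to Trinity and to SOAPdenovo-Trans at k = 21 or several k-mers, since either program could come out ahead.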